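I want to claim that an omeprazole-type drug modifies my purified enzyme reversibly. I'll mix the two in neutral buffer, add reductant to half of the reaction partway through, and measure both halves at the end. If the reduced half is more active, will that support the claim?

Most people would start with that endpoint comparison, but merely stopping inactivation also leaves the reduced half ahead. On Giardia triosephosphate isomerase treated with unacidified omeprazole, DTT does just that, restoring neither activity nor thiols. Check whether your enzyme does likewise.

Measure activity immediately before adding 5 mM DTT and follow it afterward, beside DTT-free and drug-free controls. Count free thiols in desalted samples before and after reduction as well. Report a plateau as halted inactivation, and claim reversibility if activity and thiols both recover.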